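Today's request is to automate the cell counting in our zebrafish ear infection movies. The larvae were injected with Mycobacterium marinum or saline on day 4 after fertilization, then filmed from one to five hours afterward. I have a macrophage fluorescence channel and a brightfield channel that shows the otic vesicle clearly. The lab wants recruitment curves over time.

That crisp outline would make an easy mask, and for day 3 fish I would use it. On day 4, however, macrophages cross into the vesicle less readily, so my script would discard arrivals that stop nearby. I will expand the mask to where density profiles from infected and saline-injected wild types meet, then lock that distance. For each frame, I will save inner and outer counts, add them, and plot the infected mean minus the saline mean. Nobody has established how large the undercount is, so I will check my masks against the movies.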